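Fluorometry is meant to tell whether algae still photosynthesize after storage. Its simplest index, taken after dark adaptation, can look sound in cells with no measurable electron transport, because it does not require them to work under illumination.

Marker counts serve a similar purpose for pancreatic progenitors. Cultures with equal shares of marked cells can differ enormously in their eventual yield of insulin-producing cells, possibly through differences in patterning. Neither test reaches the step that separates success from failure.

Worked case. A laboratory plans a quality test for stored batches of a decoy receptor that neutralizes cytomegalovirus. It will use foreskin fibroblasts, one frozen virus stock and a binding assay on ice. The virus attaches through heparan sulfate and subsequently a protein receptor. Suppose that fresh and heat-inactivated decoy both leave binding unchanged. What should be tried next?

The assay samples only the start of a sequence, so samples that diverge later will look alike. Cold-bound virus, like the resting algae or the marked progenitors, has not faced the full demand. The laboratory might wrongly decide that attachment is unaffected and build its test around fusion alone.

A null result on ice cannot place a block after attachment. A decoy without effect there can halve retained particles at 37°C, possibly by preventing firm receptor binding, although this needs checking for each decoy.

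Repeat the comparison at 37°C, allowing 20 minutes for binding and 100 more in fresh medium with the same treatment. Count all cell-associated particles, and use distinct capsid and envelope labels to obtain the penetrated fraction. Express each relative to the inactive control; their product approximates relative capsid delivery. Base the batch test on whichever measures fresh decoy lowers, after confirming that they track neutralization.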